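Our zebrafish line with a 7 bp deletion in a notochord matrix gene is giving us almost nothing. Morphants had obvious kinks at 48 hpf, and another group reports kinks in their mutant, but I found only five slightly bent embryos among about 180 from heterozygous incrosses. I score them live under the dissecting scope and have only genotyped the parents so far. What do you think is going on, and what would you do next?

My best bet is that the homozygotes are there but look normal, because the allele retains function or is compensated. You would expect about 45, and five bent embryos could be background. Genotype those five plus 48 normal siblings, using a roughly 100 bp amplicon on 4% high-resolution agarose or polyacrylamide. Photograph them laterally first and score the notochord blind at 48 and 72 hpf, since local kinks can hide in a straight embryo. If homozygotes are missing, recheck the parents and look for early deaths.

If about a quarter are homozygous, I would suspect residual protein first. Exon skipping, cryptic splicing or a downstream start can bypass a frameshift, and a late truncation may still work. Sequence RT-PCR products spanning several exons around the deletion, and stain or blot for protein beside wild-type siblings if you have an antibody that would detect those shorter forms. An in-frame product or residual protein would justify a new allele removing an essential domain shared by all isoforms.

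Next comes transcriptional adaptation, in which decay of the mutant mRNA upregulates related genes. Run qPCR for your gene and its closest paralogs on the same cDNA. Low target and raised paralogs would support this, and a promoter or whole-gene deletion avoids it. I would delete the whole gene, since a promoter deletion can leave some expression. Low mRNA can still yield enough protein, so establish that you have a null before making paralog double mutants.

Maternal contribution is less likely for a notochord matrix gene, but check for transcript at the two to eight cell stage. If it is present, cross homozygous females to carrier males. Start raising a clutch now, since that takes three months.

Morpholino toxicity can also cause kinks, although the other mutant makes a real phenotype more credible. Inject your lowest effective dose into an incross and genotype afterward. Protected homozygotes suggest compensation, while equal kinking suggests residual function or an off-target effect.

Meanwhile, ask the other group about their allele, background and whether the mothers were homozygous. A dominant-negative matrix protein can be much worse than a null. If things remain unclear, crossing their line to yours and comparing all the genotypes is the best fallback.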